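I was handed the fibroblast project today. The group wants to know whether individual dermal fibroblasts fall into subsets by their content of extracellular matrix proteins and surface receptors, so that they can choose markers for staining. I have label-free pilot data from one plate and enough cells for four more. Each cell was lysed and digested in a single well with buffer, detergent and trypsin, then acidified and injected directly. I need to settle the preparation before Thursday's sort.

First I will put fresh dithiothreitol (DTT) in the master mix, starting at 1 mM. Many matrix proteins and receptors are rich in disulfides, and without reduction their cysteine peptides go largely unidentified. A useful marker could drop out before clustering even begins.

I will still skip alkylation, which brings extra handling and side reactions. DTT keeps the thiols reduced during digestion, and acid suppresses reoxidation afterward. That means bringing the wells promptly to about pH 2 and keeping them cold. I must also search with unmodified cysteine, since fixed carbamidomethylation would hide what I recover.

While remaking the mix, I will pair 1.5 ng/µL Lys-C with 3 ng/µL trypsin to cut missed cleavages. Dodecyl maltoside at 0.01% should suffice.

I can hope for several percent more proteins, but DTT has not helped in every lab. I will therefore give the first plate to 0, 0.5, 1 and 2 mM, using size-matched cells, random injection order and no match-between-runs. The marker screen gets the lowest dose at which cysteine precursors plateau without harming total identifications or cleavage.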